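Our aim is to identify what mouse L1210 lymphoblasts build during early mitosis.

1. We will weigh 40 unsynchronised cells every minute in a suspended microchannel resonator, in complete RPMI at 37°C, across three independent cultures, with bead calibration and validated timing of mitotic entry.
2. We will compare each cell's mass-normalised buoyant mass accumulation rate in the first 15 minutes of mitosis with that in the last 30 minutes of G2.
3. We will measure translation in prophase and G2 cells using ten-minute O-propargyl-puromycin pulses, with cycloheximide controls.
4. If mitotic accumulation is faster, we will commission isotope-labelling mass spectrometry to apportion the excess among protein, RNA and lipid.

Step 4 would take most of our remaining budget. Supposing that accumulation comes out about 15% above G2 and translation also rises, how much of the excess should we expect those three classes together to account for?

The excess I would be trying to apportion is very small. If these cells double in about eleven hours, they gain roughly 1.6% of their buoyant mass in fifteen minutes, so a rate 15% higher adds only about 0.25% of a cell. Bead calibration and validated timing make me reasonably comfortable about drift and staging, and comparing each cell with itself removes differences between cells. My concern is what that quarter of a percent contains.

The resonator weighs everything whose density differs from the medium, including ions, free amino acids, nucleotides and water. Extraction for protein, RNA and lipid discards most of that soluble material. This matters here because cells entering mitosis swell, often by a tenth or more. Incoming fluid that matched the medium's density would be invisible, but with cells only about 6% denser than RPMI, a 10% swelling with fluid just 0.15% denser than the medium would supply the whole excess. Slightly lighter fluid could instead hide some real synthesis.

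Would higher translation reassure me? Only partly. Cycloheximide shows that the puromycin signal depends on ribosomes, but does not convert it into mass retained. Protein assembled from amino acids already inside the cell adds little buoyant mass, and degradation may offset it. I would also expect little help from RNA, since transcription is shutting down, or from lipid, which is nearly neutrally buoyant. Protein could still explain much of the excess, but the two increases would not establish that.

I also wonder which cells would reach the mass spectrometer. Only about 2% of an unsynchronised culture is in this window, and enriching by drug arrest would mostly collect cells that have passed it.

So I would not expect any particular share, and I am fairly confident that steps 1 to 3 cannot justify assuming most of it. It could be little or none. What would tell me before the money is spent? Measuring dry mass would not, because ions and free metabolites count towards it just as protein does. The more direct test is to prevent the swelling and see whether the excess goes with it.

Swelling depends on ion uptake, in part through sodium/proton exchange, so I would hold step 4 and repeat the weighing with an exchange inhibitor such as EIPA alongside vehicle, comparing each cell with its own G2 rate. I would confirm by volume measurements that swelling really is suppressed, and repeat the puromycin pulses with the drug, since a fall in translation would leave the two explanations entangled.

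If the excess disappears while translation is unchanged, I would report it as associated with swelling, report the translation rise separately, and keep the budget. Only if it survives would I take on the problem of collecting enough cells from the right window and commission the mass spectrometry.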